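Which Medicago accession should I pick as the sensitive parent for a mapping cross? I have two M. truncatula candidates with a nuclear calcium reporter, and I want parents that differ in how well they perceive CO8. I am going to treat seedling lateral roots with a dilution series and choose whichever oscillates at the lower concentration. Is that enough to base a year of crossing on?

A threshold like that comes from two things together, how much elicitor remains around the root and how readily the root responds. M. truncatula lateral roots remove something like half of a CO8 addition in 10 minutes. Your dilutions are only starting doses, and if the accessions differ in removal, you could end up mapping that instead of perception.

Test each accession both ways. Soak one group in 1 mM acetazolamide for 30 minutes, then add CO8 with the drug still at 1 mM. Handle a second group identically with 0.1% DMSO, keeping solvent equal. Take timed bath samples for MALDI-TOF to compare the loss roughly.

Acetazolamide curbs part of the loss and makes the calcium response quicker and more sensitive. It may do the latter by saving CO8, but a direct effect on the root has not been excluded. A gap that closes with the drug therefore would not prove that removal caused it.

Report all four curves, and prefer a parent that is the more sensitive under both conditions. If the ranking changes, screen more accessions before crossing.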